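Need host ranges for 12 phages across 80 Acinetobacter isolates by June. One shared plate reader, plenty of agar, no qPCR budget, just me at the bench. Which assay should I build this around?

Build it around spotting tenfold dilutions on double agar overlays, with a broth check on negatives. Spotting handles your 960 combinations cheaply and gives efficiency of plating, but some A. baumannii phages replicate in broth on isolates they never plaque on.

Screen first with all 12 phages on one plate per isolate, using 5 µl spots at about 10^8 PFU/ml. Make lawns from 100 µl of log phase culture in 4 ml of 0.5% LB top agar. Duplicates on separate days come to 160 plates, or about two weeks at 20 isolates a session.

Clearing can occur without replication, so titrate every pair showing any, spotting dilutions down to 10^-7 with a multichannel on square plates. Run three independent replicates, including the propagation host each day, and divide the test titre by the host titre. Score ratios of at least 0.1 as efficient, lower ones as reduced, and clearing without individual plaques as unconfirmed infection. Allow another three to four weeks.

Incubate at 37°C, or 30°C for species that prefer it, and read at six hours and again next morning, because overgrowth can hide plaques. Record halos separately, as they suggest capsule depolymerase.

Grow unconfirmed pairs and a sample of each phage's negatives in broth with 10^4 PFU/ml for three days, transferring 1:100 daily, then titre on a host where that phage plaques. Titres well above phage-only and bacteria-only controls indicate replication. If a phage's negatives amplify, test the rest. Report lawn and broth results separately, labelling unchecked negatives "no lysis on agar".

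Save the plate reader for killing curves or cocktail comparisons on a shortlist, since growth curves can also miss replication. Before starting, grow enough of each phage to finish on one batch.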